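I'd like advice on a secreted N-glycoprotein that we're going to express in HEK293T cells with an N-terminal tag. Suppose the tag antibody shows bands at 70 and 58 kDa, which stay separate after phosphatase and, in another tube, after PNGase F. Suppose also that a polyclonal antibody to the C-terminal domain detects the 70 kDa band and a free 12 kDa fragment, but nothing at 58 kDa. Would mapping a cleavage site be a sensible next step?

Yes. The time to distrust a cleavage assignment is when it rests only on digests that failed to merge the bands. An N-glycoprotein doublet from human cells can persist through phosphatase and PNGase F individually and then collapse with the two together, so that argument by elimination is weak.

Your assignment would rest on seeing the pieces. The lower band retains the N-terminal tag and lacks the C-terminal domain, and that domain turns up separately at the size of the gap. Neither hidden phosphate nor poor phosphatase activity would produce that fragment, and removing glycans and phosphate cannot rejoin a cut chain. The ordinary reading is right.

Use the fragment size to locate the approximate region, remembering that any glycan on it adds to its apparent mass. Then immunoprecipitate from medium with the C-terminal antibody, separate the products on a gel, and transfer them to PVDF. Cut out the 12 kDa band and send it for N-terminal sequencing to identify the cleavage site.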